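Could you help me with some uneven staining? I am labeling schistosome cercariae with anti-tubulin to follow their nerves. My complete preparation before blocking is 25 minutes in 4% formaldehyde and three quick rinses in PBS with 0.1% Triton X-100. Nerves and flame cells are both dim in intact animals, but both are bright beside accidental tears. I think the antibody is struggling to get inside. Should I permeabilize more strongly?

Yes, you should. Faint nerves can reflect epitope loss when cercariae have been treated with Proteinase K, typically with flame cells staying bright. Your preparation contains no enzyme, and good labeling beside tears shows that the epitopes are present. Poor penetration is the right reading.

Raise the Triton to 0.3% in your washes and block, and try 20 minutes in 1% SDS in PBS at room temperature, rinsing before blocking. Stain an aliquot your old way alongside it, and look for even labeling in intact animals at identical microscope settings.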